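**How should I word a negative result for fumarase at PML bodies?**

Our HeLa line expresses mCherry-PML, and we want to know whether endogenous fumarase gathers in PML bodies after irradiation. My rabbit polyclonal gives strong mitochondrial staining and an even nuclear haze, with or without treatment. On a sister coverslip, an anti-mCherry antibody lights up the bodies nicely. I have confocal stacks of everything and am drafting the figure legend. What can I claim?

**Accepted answer**

First put fluorescent fumarase into those bodies, if it will go, and see whether your rabbit polyclonal finds it there. Build a GFP fusion that lacks the mitochondrial presequence, retains the region the antibody recognises, and reaches the nucleus.

Your anti-mCherry coverslip answers only whether an antibody can penetrate a PML body. Fumarase could be inside with its epitopes covered. Nor does the mitochondrial signal settle anything, since staining can work throughout the rest of a cell and still fail in nuclear puncta.

Repeat the experiment with its normal controls, adding cells that carry the fusion by itself and cells that carry it with mCherry-PML. Keep irradiation, fixation, permeabilisation and anti-fumarase staining matched, and use a far-red secondary on every sample.

At the microscope, include low expressers and check that the polyclonal picks up the fusion where it is diffuse or cytoplasmic. That rules out a construct it simply cannot recognise. Choose exposures for native fumarase independently, because settings suited to overexpression may lose it.

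Outline the puncta using GFP. Subtract background, then divide each punctum's intensity by that of the neighbouring nucleoplasm, once for GFP and once for far-red. Your legend depends on what happens at mCherry-positive bodies:

- When both ratios rise together, you can write "no detectable enrichment of endogenous fumarase".
- When GFP rises but far-red stays around one or below, write "recruitment undetermined". You could change the antibody, fixative or permeabilisation and retest, or knock a tag into the gene. These remedies are untested for this problem.
- When GFP never accumulates there, you still have no validation of the stain at PML bodies.

The construct measures detectability only, so do not cite its location as proof of native recruitment or binding. This blind spot is known from qualitative evidence with a single antibody and cell line, and how often it occurs is unclear.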